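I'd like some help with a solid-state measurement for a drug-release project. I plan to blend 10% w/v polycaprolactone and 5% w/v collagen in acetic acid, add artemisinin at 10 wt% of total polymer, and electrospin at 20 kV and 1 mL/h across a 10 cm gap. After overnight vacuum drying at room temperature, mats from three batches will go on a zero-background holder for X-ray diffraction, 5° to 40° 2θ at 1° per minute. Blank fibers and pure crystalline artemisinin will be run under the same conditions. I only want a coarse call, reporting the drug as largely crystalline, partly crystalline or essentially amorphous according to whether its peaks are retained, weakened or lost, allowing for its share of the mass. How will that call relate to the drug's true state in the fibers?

Powder diffraction relies on having enough ordered material, with reflections distinguishable from the matrix. Your drug is about 9% of the solids, so it is fair to ask whether crystals could go unseen. Detection limits for a strongly diffracting organic compound are roughly 1–2% in a slow scan like yours. Artemisinin also has strong reflections near 7° and 12°, clear of the polycaprolactone peaks near 21° and 24°, while collagen adds only broad features. Largely crystalline drug should therefore be visible, although a small crystalline fraction could be missed.

A mat also differs from a bulk powder in being thin, porous and possibly textured, with smaller crystals. Crystals would have to be only a few nanometres across to merge into the background, whereas tens of nanometres would still give recognisable peaks. Stacking the mat to a consistent mass and comparing the areas of several reflections will keep thickness and orientation from shifting such broad categories.

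Your call should match the drug's true state at the coarse level you want. Peaks near the mass-adjusted expectation mean largely crystalline, clearly weaker peaks mean partly crystalline, and absent peaks mean essentially amorphous, including molecularly dispersed drug. Scan close to when you begin the release tests, since the call describes the mats at that age.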